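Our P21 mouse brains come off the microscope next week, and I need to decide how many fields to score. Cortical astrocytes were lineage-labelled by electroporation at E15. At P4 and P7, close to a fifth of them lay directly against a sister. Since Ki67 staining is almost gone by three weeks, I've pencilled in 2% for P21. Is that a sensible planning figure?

Plan for about 20% at P21, the same as at your younger ages. Scaling down with Ki67 accounts for fewer pairs being made, but overlooks that fewer are coming apart. Sisters born later move less, and many seem to settle side by side. Growth of their territories does not remove these doublets.

Keep the scoring identical across ages. Accept sisters that share a colour combination rarer than 2% and lie within 600 µm, calibrated on your rarest labels. Count those separated in 3D by less than a mean nuclear diameter, about 6 µm, then calculate 100 × cells in doublets / labelled astrocytes scored per mouse. For every 200 astrocytes, anticipate around 40 paired cells, or 20 doublets.

Finding that many will not mean your Ki67 stain has failed, so continue to use it for proliferation. To confirm slower separation, compare distances between EdU-positive sisters after 24-hour and 48-hour delays at P4 and P7. The flat trend rests on limited evidence, so check your first brains before fixing the workload.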